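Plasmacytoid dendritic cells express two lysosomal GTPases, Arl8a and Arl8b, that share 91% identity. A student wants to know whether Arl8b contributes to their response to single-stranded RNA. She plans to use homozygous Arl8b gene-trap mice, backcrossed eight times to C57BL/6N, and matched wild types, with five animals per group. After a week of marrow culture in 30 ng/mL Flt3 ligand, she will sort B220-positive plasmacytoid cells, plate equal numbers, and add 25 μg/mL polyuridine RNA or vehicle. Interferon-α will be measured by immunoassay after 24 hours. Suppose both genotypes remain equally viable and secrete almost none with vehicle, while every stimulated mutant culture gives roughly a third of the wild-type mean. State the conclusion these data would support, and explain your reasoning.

Polyuridine is sensed by TLR7 in endolysosomes, and plasmacytoid dendritic cells respond by secreting interferon-α. A lysosomal trafficking GTPase is therefore a plausible contributor. The near-zero vehicle values show that secretion depends on stimulation, while equal plating and viability exclude simple cell loss as the cause of the deficit.

The first concern is the close paralogue. Arl8a might substitute for Arl8b, and a gene trap may leave some normal transcript. Both would tend to shrink a phenotype, however, so neither explains a two-thirds reduction. The 91% identity could complicate antibody detection or knockdown, but it gives no reason for an insertion in one gene to disable the other.

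A second concern is whether the sorted populations are comparable. B220 is not exclusive to plasmacytoid cells, and the mutation could affect their development. For dilution alone to explain the result, the mutant wells would need about a third as many true plasmacytoid cells. That is unlikely among B220-positive cells from Flt3 ligand cultures, which are ordinarily predominantly plasmacytoid. CD11c and Siglec-H staining during the sort would confirm this.

Residual donor background is also possible. Eight backcrosses leave roughly 0.4% or less of unlinked donor genome, plus a segment flanking the insertion. A passenger variant would have to cause a large defect in this particular pathway, which is much less likely than an effect of the disrupted gene.

The data would support the conclusion that Arl8b contributes substantially to polyuridine-induced interferon-α production and is needed for the full response in these marrow-derived cells. Arl8a cannot fully compensate at its existing level. The remaining third could reflect Arl8a, residual Arl8b or an Arl8-independent route, and the experiment does not establish whether Arl8b acts on RNA delivery, receptor trafficking, signalling or secretion.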